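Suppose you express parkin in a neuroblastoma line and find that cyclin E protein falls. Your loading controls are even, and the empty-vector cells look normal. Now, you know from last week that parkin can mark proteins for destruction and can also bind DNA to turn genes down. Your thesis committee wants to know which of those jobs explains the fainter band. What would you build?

Most people mutate cysteine 431 and call any recovery degradation, but that mutation can cripple repression as well. So leave the active site alone and change parkin's address with an N-terminal nuclear export signal. Confirm nuclear depletion, match its abundance to wild type, and measure cyclin mRNA and protein. If both recover, that supports repression. If the message recovers while the protein stays low, degradation probably contributes. This design has had little validation, and it fails when degradation happens in the nucleus, so check promoter binding and protein half-life too.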